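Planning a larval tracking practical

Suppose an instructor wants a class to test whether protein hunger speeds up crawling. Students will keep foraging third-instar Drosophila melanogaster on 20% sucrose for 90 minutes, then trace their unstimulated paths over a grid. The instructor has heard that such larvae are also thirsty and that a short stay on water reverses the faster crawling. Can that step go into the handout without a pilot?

It can. Under these conditions, larvae drink about twice as much, and 15 minutes on water returns crawling to roughly fed levels without protein. Thirst is the likely explanation, although leaving the sugar or being handled could also account for the recovery. Students should therefore split one treated batch between water and fresh 20% sucrose for those 15 minutes, rinse identically, and compare both with equally handled fed larvae. Other readouts, such as odor responses, would need checking first. For crawling, adopt the step with these controls and a drinking assay.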